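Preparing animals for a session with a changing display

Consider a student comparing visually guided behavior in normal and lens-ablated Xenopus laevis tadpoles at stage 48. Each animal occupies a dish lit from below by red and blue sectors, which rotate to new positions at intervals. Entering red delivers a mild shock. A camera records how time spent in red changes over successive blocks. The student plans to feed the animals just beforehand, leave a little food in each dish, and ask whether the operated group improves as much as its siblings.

A recent meal causes trouble when the score is the direction in which a tadpole swims over a moving pattern. Satiated animals often rest and cannot be scored, which is why that test calls for about 24 hours without food. Here, although the display rotates, red is paired with shock and the measurement is learned avoidance. Hunger impairs that learning, so the student's plan is correct. Both groups should eat directly before training and have food in their dishes throughout, and their changes in time spent in red can be compared as intended.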